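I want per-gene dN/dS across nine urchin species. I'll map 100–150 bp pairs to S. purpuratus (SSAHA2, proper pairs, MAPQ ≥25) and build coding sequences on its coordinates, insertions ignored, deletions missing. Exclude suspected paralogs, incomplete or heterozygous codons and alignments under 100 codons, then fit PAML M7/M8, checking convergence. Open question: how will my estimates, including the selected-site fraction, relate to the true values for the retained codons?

Could misalignment mimic selected sites? It would have to yield consistent, apparently homozygous wrong codons. Genomic reads run straight through exon boundaries, and gapped alignment of 100–150 bases spans most short coding indels. Misaligned read ends usually conflict with spanning reads, giving heterozygous calls that are excluded. Reference coordinates preserve the frame, and deleted codons drop out, so few errors should survive. Very divergent regions may fail to map, but that mainly changes which codons are retained.

For retained codons, dN/dS should be close to the true values. The selected-site fraction should show little alignment-driven inflation, although M8 estimates it imprecisely in short or weakly diverged genes.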